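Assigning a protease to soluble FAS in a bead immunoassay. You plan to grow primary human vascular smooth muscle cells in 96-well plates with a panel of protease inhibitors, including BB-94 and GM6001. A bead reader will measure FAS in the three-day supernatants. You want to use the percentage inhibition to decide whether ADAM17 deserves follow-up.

If inhibition is weak, do not eliminate ADAM17. In these cells, both drugs barely lower soluble FAS measured by ELISA, yet ADAM17 knockdown lowers it. Expect the same risk with beads.

Transduce separate cultures with two independent ADAM17 shRNAs and a non-targeting control. Confirm depletion by western blot, then assay 72-hour medium and normalize to cell number. This is a workable second test, though not proven superior. Whether the drugs miss real cleavage or knockdown acts indirectly is unsettled. If both shRNAs reduce release, take ADAM17 forward.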